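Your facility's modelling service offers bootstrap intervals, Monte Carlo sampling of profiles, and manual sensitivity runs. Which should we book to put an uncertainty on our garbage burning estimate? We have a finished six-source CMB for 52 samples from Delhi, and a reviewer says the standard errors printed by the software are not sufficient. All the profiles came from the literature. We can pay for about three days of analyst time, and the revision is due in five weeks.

Book the manual sensitivity runs. With literature profiles, your largest uncertainty is probably whether they represent Delhi's sources. The printed errors already propagate the stated profile and measurement uncertainties, but assume you chose the right profiles.

Spend half a day reproducing the base case, then a day and a half on 10 to 15 variants across all 52 samples. Try three or four garbage profiles, preferably including South Asian ones, swap the biomass and traffic profiles, and drop key fitting species one at a time. Also run with and without gas combustion, which belongs in a Delhi base case (natural gas can stand in for LPG). It emits little OC, but if it is omitted, garbage burning can absorb its PAHs and rise with little change in fit, even with triphenylbenzene fitted. Keep the last day for combining the most influential changes and writing up.

Set acceptance criteria beforehand, typically R² above 0.8, chi-square below 4 and calculated to measured ratios of 0.5 to 2. Report the base estimate and the range across acceptable runs, calling it a sensitivity range, and say whether garbage burning's rank changes.

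Monte Carlo is better if the reviewer explicitly wants a probabilistic interval, provided it samples across different published profiles. Bootstrapping the samples only shows how precisely you know the campaign mean, and you can add that yourself from the existing results, resampling in blocks if the days are consecutive.

Book within the next two weeks to leave time for a rerun, and send the control file and candidate profiles in matching units, so that paid time goes on modelling.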